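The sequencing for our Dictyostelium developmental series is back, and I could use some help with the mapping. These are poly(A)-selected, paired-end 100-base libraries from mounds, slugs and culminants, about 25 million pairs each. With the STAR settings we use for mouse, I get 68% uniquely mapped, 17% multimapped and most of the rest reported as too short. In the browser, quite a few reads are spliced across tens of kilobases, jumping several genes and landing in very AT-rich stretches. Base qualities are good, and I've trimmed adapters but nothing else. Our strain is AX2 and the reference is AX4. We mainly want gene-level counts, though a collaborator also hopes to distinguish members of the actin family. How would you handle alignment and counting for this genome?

I'd keep STAR but restrict the intron length. Its defaults allow gaps of over 500 kb, whereas most Dictyostelium introns are around 100 to 150 bases, so AT-rich read ends are finding spurious distant matches.

1. Trim poly(A) and poly(T) tails with cutadapt, keeping pairs with both reads at least 30 bases long. Avoid aggressive complexity filtering, since many real coding sequences are repetitive.

2. Mask one copy of the roughly 750 kb chromosome 2 duplication, unless your reference already does, and remove its genes from the annotation. AX4 has it and AX2 doesn't, so it creates needless multimappers. Keep the mitochondrial and rDNA sequences.

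3. Rebuild the index with --genomeSAindexNbases 11 and --sjdbOverhang 99.

4. Align with --alignIntronMin 20, --alignIntronMax 3000, --alignMatesGapMax 3000 and --outFilterType BySJout. Set --outFilterMultimapNmax 50, because the default of 10 can discard actin reads.

5. Count unique pairs with featureCounts using -p --countReadPairs, after confirming strandedness, and analyze them in DESeq2.

Try this on two million pairs per stage first. The long jumps should vanish and unique mapping should rise. STAR's "too short" means that too little of the pair aligned, so if that category stays high, BLAST a hundred unmapped reads. Food bacteria can be ignored, but if the reads are Dictyostelium, try lowering --outFilterScoreMinOverLread and --outFilterMatchNminOverLread to 0.5.

For the actins, run Salmon with the masked genome as a decoy, --gcBias and about 50 bootstraps to show which estimates are unstable. About 17 genes encode an identical protein and have very similar coding sequences, so unique counts will underestimate them. Their UTRs discriminate better but are often missing from the annotation, so extend the models using your coverage. Check for AX2 variants that could shift reads between copies, and report inseparable genes as a group. If your collaborator needs a particular copy, qPCR against its 3' UTR is the best fallback.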